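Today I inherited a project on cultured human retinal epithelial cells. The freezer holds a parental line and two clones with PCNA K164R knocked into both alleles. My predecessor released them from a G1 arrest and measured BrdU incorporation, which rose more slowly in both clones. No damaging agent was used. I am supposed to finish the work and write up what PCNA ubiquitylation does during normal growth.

What catches my eye is that ubiquitylation was removed only by altering PCNA itself. Both clones would share any harm from the arginine. In fission yeast, that substitution seems to partly disable the clamp: Rad18 loss does not mimic its sluggish bulk synthesis, and neither Rad18 nor Pli1 SUMO ligase loss mimics its reduced Polε binding. Reports conflict and human cells may differ, so I must check.

I will knock out RAD18 in parental and K164R cells, then compare all four genotypes, separating entry from progression. Denaturing blots will reveal residual ubiquitylation, which would weaken a negative result. SUMOylation needs its own control.

I will attribute a defect to ubiquitylation only if both single mutants have it and combining them adds nothing. Until then, my draft says that K164R impairs replication and may be hypomorphic.

Normal bulk incorporation in the knockout would not finish the job. Following the yeast pattern, I would look for late regions lagging at equal overall replication, less chromatin-bound PCNA in late S phase, and more S1-sensitive gaps.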